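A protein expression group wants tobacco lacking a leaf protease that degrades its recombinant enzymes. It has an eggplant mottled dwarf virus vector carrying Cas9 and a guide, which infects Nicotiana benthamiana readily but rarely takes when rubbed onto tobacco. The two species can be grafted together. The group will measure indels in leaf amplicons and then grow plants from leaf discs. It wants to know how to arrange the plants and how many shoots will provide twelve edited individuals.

Start with what the reads count. Leaf editing, f, is indel reads divided by total reads. Roughly, f = p × e, where p is the share of cells the vector reached and e is the share of target copies edited within them.

For a given guide, delivery therefore matters through p. Source-sink reasoning suggests putting tobacco on top to import virus, but tobacco edits about three times better as the rootstock, probably because infection becomes more extensive. That explanation is unproven and the evidence is limited, so check f in your own plants. Under containment, graft N. benthamiana onto tobacco, heal for seven days, inoculate the scion, and harvest young symptomatic rootstock leaves.

Next, consider which cells make shoots. Sequencing samples infected and uninfected cells alike, whereas regeneration apparently favors uninfected ones, which are less likely to be edited. As a working approximation, the edited fraction of plants is f/2.

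Obtaining k edited plants thus takes N = k/(f/2) regenerants. If f is 0.60, twelve require 40 on average, so add a margin. Complete knockouts will be rarer.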